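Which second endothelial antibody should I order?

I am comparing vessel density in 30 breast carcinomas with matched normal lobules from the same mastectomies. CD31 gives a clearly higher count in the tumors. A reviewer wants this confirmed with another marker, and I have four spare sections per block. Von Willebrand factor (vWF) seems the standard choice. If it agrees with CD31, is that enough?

Order CD36. CD31 and vWF can agree because they miss the same vessels. In normal lobules, most capillaries may show only CD36, while carcinoma vessels generally show CD31 without CD36. Part of your difference could come from detection.

Use one spare section to confirm that CD36-only structures have laminin sheaths, hold single-file red cells and join CD31-positive vessels. For counting, co-stain CD36 and CD31 in separate channels, with vimentin to help reject plasma cells and a no-primary control for thresholds. Choose fields anatomically, keeping intralobular, interlobular and tumor stroma apart.

Then count every vessel positive for either marker once, and divide by area. Leave out adipocytes and treat pericytes as part of their vessel. Give the reviewer this density alongside your original one, with the shares of CD36-only, CD31-only and double-positive vessels.

Not every lab finds this pattern, so test it in your material. Titrate CD31 on lobular capillaries and see whether the CD36-only share persists across reasonable thresholds.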